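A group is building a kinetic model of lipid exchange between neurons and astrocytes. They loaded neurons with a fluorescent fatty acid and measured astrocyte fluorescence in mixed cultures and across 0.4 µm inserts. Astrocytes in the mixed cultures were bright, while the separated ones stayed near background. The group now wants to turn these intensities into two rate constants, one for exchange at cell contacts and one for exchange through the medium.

Before fitting anything, measure uptake from unfiltered neuron-conditioned medium alongside the inserts. The reason follows from how the signal arises.

Write contact-independent signal as S + L, where S comes from carriers that cross the pores, such as albumin and exosomes, and L from those held back, possibly large vesicles or lipid droplets. Inserts report roughly S. Subtracting that from mixed culture therefore credits L to contact.

To preserve both terms, incubate labeled, washed neurons in dye-free medium for 24 hours. Spin the medium at 300 × g for five minutes, keep any floating lipid, and confirm that it is cell-free. Apply it fresh at matched donor-to-recipient ratios, with one portion passed through a 0.4 µm filter. Image at 6 and 24 hours.

After background subtraction, unfiltered medium gives approximately S + L and filtered medium gives S, so:

L / (S + L) ≈ 1 − (filtered signal / unfiltered signal).

Filter albumin-bound probe alone too, because adsorption can mimic L and the size explanation remains unproven. If unfiltered medium labels astrocytes, your model needs a contact-independent rate that the inserts cannot supply.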